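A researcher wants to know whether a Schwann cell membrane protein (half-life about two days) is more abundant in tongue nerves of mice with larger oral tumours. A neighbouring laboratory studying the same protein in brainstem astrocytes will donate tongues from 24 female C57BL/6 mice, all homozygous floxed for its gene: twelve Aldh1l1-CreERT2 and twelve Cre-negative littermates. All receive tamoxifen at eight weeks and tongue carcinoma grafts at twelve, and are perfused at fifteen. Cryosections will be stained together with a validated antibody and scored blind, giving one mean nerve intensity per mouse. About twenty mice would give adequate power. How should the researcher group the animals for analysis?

The question concerns the slope of nerve intensity against tumour size, with each mouse contributing one point. Using all 24 would meet the power requirement, provided that both genotypes can express the protein normally in tongue nerves.

Tamoxifen itself does not separate the groups, since every animal receives it four weeks before grafting. The loxP sites are also shared, and usually leave expression intact without recombination. Sex and age are uniform, while joint staining and blind scoring limit technical bias. None of these calls for splitting the cohort.

Cre does require attention. The donors use Aldh1l1-CreERT2 to target astrocytes, but tamoxifen reaches the whole body, and the driver is not confined to the brain. Aldh1l1 is also active in some peripheral glia, making recombination in Schwann cells a credible risk, although its extent in the tongue is unknown. The floxed gene encodes the very protein being measured. Deletion would be permanent and inherited by Schwann cells dividing around the tumour, and seven weeks is about 24 half-lives, so essentially no earlier protein would remain in affected cells. A valid antibody would faithfully report that loss. Pooling could then flatten a real relationship, or create one if genotype also influences tumour growth. Merely adjusting for genotype would not restore a response in cells unable to make the protein.

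The researcher should therefore group by genotype, using the twelve Cre-negative mice for the primary regression, with tumour size kept continuous, and showing the Cre-positive mice separately. Twelve falls short of the desired power, so a null result would be inconclusive. The other twelve should be added, with a genotype term, only if an assay for the recombined allele in tongue nerve shows negligible deletion, since similar average staining in small groups could conceal partial loss. It is uncertain whether Schwann cells are affected, but the case against pooling by default is strong.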